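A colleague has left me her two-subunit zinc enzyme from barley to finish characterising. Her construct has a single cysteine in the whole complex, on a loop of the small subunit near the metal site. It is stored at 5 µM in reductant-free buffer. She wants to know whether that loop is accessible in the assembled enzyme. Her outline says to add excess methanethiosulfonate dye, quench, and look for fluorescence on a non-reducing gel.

There is only one cysteine in this complex, and it is the one I want to label. The dye does attach by a disulfide, and such labels can wander when other thiols attack them. That is why a rabeprazole-type probe at a four-cysteine zinc site calls for N-ethylmaleimide (NEM) from the outset. Here the partner has no thiol, losing zinc could free no additional ones, and excess dye will quickly use up the accessible copies of the loop cysteine. Early NEM would just cap my target. Her outline stands.

I'll add freshly dissolved dye to 50 µM at room temperature and take samples at 1, 5 and 15 minutes. Each gets 10 mM NEM afterwards, then a spin column to remove unused dye before I denature it. I'll run the gel without reductant, scan it and stain for loading.

A sample labelled in SDS will show the fully exposed signal, and a DTT-treated one should go dark. If the native small subunit rapidly approaches the SDS reference, I'll report the loop as accessible.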